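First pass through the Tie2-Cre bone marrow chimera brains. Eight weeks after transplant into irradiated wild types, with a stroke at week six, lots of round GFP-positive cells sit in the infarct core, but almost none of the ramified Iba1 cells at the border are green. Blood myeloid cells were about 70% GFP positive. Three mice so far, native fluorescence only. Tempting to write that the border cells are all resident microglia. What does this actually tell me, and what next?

It tells you that donor-derived cells enter the core and suggests that the ramified border cells are mostly host-derived. They probably are largely microglia, but "all" goes too far. About 30% of blood myeloid cells are unlabelled, native GFP can miss dim cells, and Iba1 also marks macrophages.

I'd do these next:

- Stain spare sections with anti-GFP and Iba1, since thin ramified cells are easier to miss than round ones. Include a stroked GFP-negative brain, because phagocytes in the core autofluoresce strongly.

- Check that your reporter can label ramified cells. Some miss whole cell types, though this varies by line and tissue. Tie2-Cre recombines in microglial precursors, so most microglia in an adult donor-strain brain, ideally stroked, should be green. If not, your negative is uninformative, so validate and use a ROSA26-targeted reporter.

- Count the GFP-positive fraction of Iba1 cells in core, border and contralateral tissue, and divide by each mouse's labelled blood monocyte fraction. At 70% labelling, 3.5% green implies roughly 5% recruited cells, provided the reporter stays on.

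- Add TMEM119 or P2RY12. Positive staining supports microglial identity, but both fall near infarcts, so negatives are ambiguous.

Irradiation itself promotes engraftment, so include sham-stroke chimeras next time, plus a later time point, as recruits can ramify slowly. For direct evidence, use Tmem119-CreER or Cx3cr1-CreER labelling, with tamoxifen at least four weeks before stroke.

For now, I'd write: "Ramified Iba1-positive border cells were rarely GFP positive two weeks after stroke (n = 3), consistent with a predominantly resident origin, pending reporter validation."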